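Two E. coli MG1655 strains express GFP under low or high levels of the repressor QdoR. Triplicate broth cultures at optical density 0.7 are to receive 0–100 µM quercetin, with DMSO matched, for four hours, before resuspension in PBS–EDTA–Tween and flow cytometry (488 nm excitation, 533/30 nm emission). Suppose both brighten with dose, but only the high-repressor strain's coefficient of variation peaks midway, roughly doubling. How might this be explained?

Let's sketch GFP against quercetin for a single cell. Quercetin inactivates QdoR, so a cell with more repressor needs more inducer before its promoter opens. Cells differ in repressor content and internal quercetin, so we really have a family of curves with slightly different thresholds.

With abundant QdoR, nearly every cell is repressed at low doses, and most are induced at high doses. In between, we are on the steep part of the curve, where modest differences in QdoR become large differences in GFP. With little QdoR, the promoter is already partly open, so the response is shallower and amplifies those differences less.

Could quercetin itself broaden the distribution, through its own fluorescence or by stressing cells? It would have to add spread comparable to or greater than the existing spread, mainly at middle doses and in only one strain. Its fluorescence is weak in these conditions, resuspension removes free compound, and stress should grow with dose. A background signal could matter more in the dimmer strain, but it would hardly double the variation while GFP is rising. The low-repressor strain sees the same doses without a peak, so this explanation is unlikely.

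We can therefore best explain the peak as cell-to-cell variation, probably largely in QdoR, being amplified near the high-repressor circuit's induction threshold. We would expect it near the steepest part of the log-scale dose response, with broad or possibly two-peaked histograms that tighten again as induction saturates. No feedback or bistability is required.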